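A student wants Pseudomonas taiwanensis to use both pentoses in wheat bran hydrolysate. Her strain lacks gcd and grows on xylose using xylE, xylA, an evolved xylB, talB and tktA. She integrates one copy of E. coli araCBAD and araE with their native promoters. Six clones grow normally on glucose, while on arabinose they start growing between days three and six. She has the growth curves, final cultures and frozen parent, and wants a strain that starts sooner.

**1. What should she build next?**

She should rebuild in the unevolved parent without araE or its promoter, keeping araC, araBAD and their divergent promoter region. In this background, araCBAD alone supports good growth, while araE impairs it even in single copy under native control.

**2. Why not increase uptake instead?**

Existing uptake can suffice, and scattered starts suggest that mutants are escaping a harmful component. Raising expression could worsen that harm. Excess AraE upon induction is the likely cause, though it is unmeasured. Glucose cultures leave the cassette uninduced and hide the defect.

**3. How can she confirm the explanation?**

Results are mixed across labs, so she needs her own check. She should retest colonies from independent late cultures and sequence the cassette in those that start promptly. Repeated stops or frameshifts in araE support removing it. She should then follow the original, evolved and rebuilt strains for up to a week, accepting the explanation if the rebuild matches the evolved isolates in both lag and rate, the slope of ln(OD) against time.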